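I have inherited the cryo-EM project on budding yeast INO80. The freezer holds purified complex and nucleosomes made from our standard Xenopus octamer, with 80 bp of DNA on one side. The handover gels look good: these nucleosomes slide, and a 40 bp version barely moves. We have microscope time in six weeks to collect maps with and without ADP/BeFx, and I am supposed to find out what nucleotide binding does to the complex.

Before freezing anything, I need to deal with having a yeast enzyme on frog histones. INO80 slides that substrate roughly 45 times more slowly than its own, probably because it lingers in a ground state. I could get two matching maps and miss a real change. The gels cannot reassure me, since flank dependence survives the mismatch.

My first job is therefore to make octamer with yeast H2A, H2B and H3. Xenopus H4 can stay, as it matters twofold at most.

Next I will time both substrates on the same DNA, using 40 nM enzyme and 10 nM nucleosomes. I will work at 10°C, because at 30°C the yeast reaction would be nearly over in 15 seconds. Fitting fraction remodeled to y = p + (y0 − p)exp(−kt), with start y0 and plateau p, gives the rate constant k.

Both sets of grids get the yeast substrate. I will look for lobe closure, extra unwrapping and fading Arp8 density, and keep good particles lacking that module, since they may be the activated ones.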